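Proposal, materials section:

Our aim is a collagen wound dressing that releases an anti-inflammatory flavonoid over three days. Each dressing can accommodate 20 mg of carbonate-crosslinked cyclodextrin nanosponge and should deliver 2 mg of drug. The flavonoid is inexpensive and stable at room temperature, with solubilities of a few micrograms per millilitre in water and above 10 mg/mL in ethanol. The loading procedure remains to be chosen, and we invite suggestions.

Colleague's comments: That open choice could decide the project, because a fixed amount of insoluble carrier must collect a large amount of a sparingly soluble guest. The liquid that gives the tightest binding need not give the fullest carrier. The probable reason is that molecules have to dissolve before they can diffuse in, so a very dilute solution starves the interior.

You need at least 10% loading relative to carrier. The conventional route, stirring in water and freeze-drying the supernatant, may give nearer 2%, and you would then abandon a dressing that might have worked.

Write in an ethanol soak with recovery by filtration. With a carbonate network this can deliver about ten times more, though experience is too limited to promise it for your compound. Specify a preliminary test that the polymer remains an insoluble, non-sticky solid. Follow it with 48 hours of stirring in the dark, at 10 mg/mL flavonoid and 5 mg/mL carrier in absolute ethanol, then filtration and three days' drying at 25 °C. Budget for about 90% of the drug staying in the filtrate. Include identically recovered batches from water and 50% ethanol, and commit to a solvent once extraction shows which meets your target.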